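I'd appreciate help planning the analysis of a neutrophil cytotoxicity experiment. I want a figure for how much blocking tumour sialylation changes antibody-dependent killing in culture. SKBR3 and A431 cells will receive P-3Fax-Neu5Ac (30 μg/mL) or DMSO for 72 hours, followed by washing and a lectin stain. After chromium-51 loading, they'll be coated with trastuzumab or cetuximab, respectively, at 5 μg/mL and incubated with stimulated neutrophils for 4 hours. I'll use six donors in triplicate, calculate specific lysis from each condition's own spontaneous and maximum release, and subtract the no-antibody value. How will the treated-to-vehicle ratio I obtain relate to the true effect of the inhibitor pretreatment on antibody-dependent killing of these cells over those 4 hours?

Your ratio should be a fair estimate of the true effect of pretreatment over those 4 hours, with no substantial built-in bias in either direction.

The main thing that could separate the two is sialic acid returning once the inhibitor is washed away. However, P-3Fax-Neu5Ac is converted inside the cell to a charged CMP analogue that is retained and keeps inhibiting sialyltransferases. Restoring the surface then requires new glycoconjugate synthesis and turnover, which takes roughly days. Chromium loading and the assay together take about five or six hours, so the cells should stay largely desialylated. Your lectin stain will show the depletion they start with, and washing keeps the neutrophils from meaningful exposure to the drug.

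Your calculation covers the other likely distortions. Using each condition's own spontaneous and maximum release corrects for differences in chromium uptake and leakage, while subtracting the no-antibody value removes antibody-independent killing. Any change in antibody binding caused by desialylation is part of the effect you want to measure.

Keep the effector-to-target ratio the same in both arms, average the triplicates, and calculate one treated-to-vehicle ratio per donor for each cell line. Report the geometric mean with a 95% confidence interval from the six log ratios. Give the paired differences in percentage lysis too, since ratios become noisy when vehicle killing is low. A ratio of 1.5 would mean that pretreatment raised antibody-dependent killing by about 50% under these conditions.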